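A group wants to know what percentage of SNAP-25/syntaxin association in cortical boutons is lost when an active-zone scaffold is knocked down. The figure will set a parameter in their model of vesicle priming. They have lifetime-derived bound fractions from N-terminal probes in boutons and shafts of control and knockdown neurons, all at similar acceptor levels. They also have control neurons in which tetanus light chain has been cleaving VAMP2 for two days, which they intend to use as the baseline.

Let C be post-fusion cis binding and P be bouton-specific binding. An untreated bouton reads B = C + P, while a shaft without docked vesicles reads S ≈ C. Cleaving VAMP2 clears C, but the labelled pair stays associated, probably as binary complexes. Silenced boutons therefore read about P ≈ B − S, a little over 10%. Subtracting that baseline leaves only C in controls and inflates the percentage lost. Calculate total loss as 100 × (1 − B_knockdown/B_control), and bouton-specific loss by replacing each B with its own B − S.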